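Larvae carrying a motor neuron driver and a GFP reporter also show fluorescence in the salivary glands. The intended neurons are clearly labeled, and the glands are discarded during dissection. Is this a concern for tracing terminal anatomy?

No, this is not a concern for tracing terminals. Salivary gland expression is very common in Gal4 lines and is generally attributed to sequences in the Gal4 construct, so it does not suggest that your stock is wrong. With the intended neurons clearly labeled and the glands removed, you can carry on.

The glands can even be handy for picking larvae that carry both driver and reporter under a fluorescence dissecting scope. For the anatomy itself, a membrane-targeted GFP with an anti-HRP counterstain lets you confirm that the label fills each terminal out to its last bouton.

Gland expression would matter mainly if you later used this driver for knockdown, ablation or rescue and measured whole-animal phenotypes. In that case, confirm the result with a second driver or show that it disappears when elav-Gal80 blocks neuronal expression.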